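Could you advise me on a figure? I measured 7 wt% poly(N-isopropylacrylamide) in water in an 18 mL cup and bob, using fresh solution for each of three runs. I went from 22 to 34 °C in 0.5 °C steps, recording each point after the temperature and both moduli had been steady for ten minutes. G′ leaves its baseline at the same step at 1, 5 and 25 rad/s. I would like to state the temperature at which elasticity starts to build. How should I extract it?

Read the onset directly from your existing curves, using the temperatures as recorded. Plot log G′ against temperature, fit one line to the baseline and another to the early rise, and take their intersection. Give the mean and spread of the three runs, along with the 0.5 °C step size.

A large cup can cause trouble during continuous, fast heating. If the sensor warms behind the solution, a transition can appear too cold, and other sensor arrangements can make it appear too warm. Experience varies between laboratories, so anyone using ramps should try several rates and keep the slow range where the onset stays put. You, however, took every point after the temperature and moduli had settled. Both liquid and sensor had caught up, leaving no lag to correct and no reason to add a rate series. The flat ends of your logged holds are the check.

Your agreement across frequencies supports the reading. Label it as the onset of the G′ rise, since elasticity can start building before the solution gels or clouds.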